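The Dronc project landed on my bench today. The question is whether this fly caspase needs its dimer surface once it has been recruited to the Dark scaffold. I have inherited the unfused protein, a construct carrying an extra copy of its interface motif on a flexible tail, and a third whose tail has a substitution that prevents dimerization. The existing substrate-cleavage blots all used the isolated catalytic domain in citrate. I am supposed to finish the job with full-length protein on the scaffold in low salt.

Before anything else, I need to build a tail with the motif shuffled, its contact residues out of register, and its composition and linker unchanged. That will be my negative control.

The inherited mutant is only a weakened competitor. A substitution that breaks a symmetric dimer acts on both sides, but here the receiving surface is undamaged and the tether keeps the tail concentrated next to it. Complete inhibition remains possible. It is tempting to think that Dark will favor pairing enough to push the tail off. Yet the tail imitates the partner, so conditions that favor pairing may favor capping as well. The citrate blots therefore cannot validate any control for my new reaction.

I will run equal concentrations of full-length unfused, native-tail and shuffled-tail proteins with Dark in low salt. I want inhibition by the native tail and unfused-level cleavage with the shuffle. Should the shuffle inhibit, I will try another and the linker alone. This reasoning rests on caspase-9, where residual binding was only inferred, so those lanes are my check for Dronc.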